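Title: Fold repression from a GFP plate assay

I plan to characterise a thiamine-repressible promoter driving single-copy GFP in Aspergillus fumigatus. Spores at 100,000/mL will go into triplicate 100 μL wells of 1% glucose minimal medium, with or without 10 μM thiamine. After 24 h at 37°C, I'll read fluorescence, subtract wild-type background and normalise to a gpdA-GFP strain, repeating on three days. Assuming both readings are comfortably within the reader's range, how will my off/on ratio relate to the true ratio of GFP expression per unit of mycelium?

Let's write each well's signal as the amount of mycelium times GFP per unit of mycelium, plus background, and ask what else thiamine could change.

First, it is a nutrient, so it might increase growth and make repression look weaker. To distort the ratio twofold, it would have to double the biomass. But A. fumigatus makes its own thiamine and grows well on glucose minimal medium, so we expect little difference. Dividing by gpdA-GFP grown in the matching medium also largely cancels shared changes in growth or mat structure.

Could thiamine contribute light? Its oxidation product, thiochrome, is excited in the ultraviolet and emits blue, so it should barely register at GFP settings. Wild type in the matching medium covers that, along with fluorescence from the plastic and hyphae.

Then we have the spores, which might carry GFP made before they met thiamine. We add only 10,000 per well, and 24 hours of hyphal growth increases their mass many times over. Inherited GFP should therefore be a small contribution, relevant only if repression is extremely tight. Since thiamine is present from germination, we aren't waiting for a large pool of stable GFP to decay.

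So we expect the off/on ratio to approximate the true ratio per unit of mycelium at 24 hours, with no substantial systematic bias. We should use the wild-type and gpdA-GFP values from each corresponding medium, and take the reciprocal as fold repression.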